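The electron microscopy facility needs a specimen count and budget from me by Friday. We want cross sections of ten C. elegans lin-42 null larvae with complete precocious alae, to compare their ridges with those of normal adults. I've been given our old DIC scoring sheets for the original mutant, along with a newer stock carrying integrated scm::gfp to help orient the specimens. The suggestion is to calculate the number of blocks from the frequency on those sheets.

The arithmetic is ten divided by the fraction with complete alae, plus spares. That fraction has to belong to the strain I actually embed, though, and the sheets describe unmarked worms. With scm::gfp in a lin-42 null, I should expect hardly any early alae and possibly no complete ones. I could spend the whole budget sectioning smooth cuticle.

So I'll base the quote on the unmarked stock. If roughly two thirds have complete alae, about fifteen correctly staged larvae would yield ten on average, before processing losses. I'll plate well over four times my final requirement because most arrest young, and keep them fed and uncrowded.

If the facility needs fluorescence, I'll try elt-5::his-24::mCherry, which seems to spare the phenotype. That rests on a single allele, so I'll first score it beside our unmarked null by DIC at the L3 molt, comparing any and complete alae by Fisher's exact test. Twenty each would catch a drastic loss, and about 100 would give a fraction good enough to budget from.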